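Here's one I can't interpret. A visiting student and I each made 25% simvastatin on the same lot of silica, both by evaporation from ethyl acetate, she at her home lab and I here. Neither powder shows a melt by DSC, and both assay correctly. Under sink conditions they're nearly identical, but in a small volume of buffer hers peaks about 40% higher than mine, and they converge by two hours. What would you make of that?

My best bet is that the drug sits in different places in the two powders. Evaporation temperature, rate and solvent volume affect how much enters the pores and how much stays outside, and neither amorphous form gives a melt. Ask her what bath temperature and pressure she used. Boiling at atmospheric pressure can give better release than cool evaporation under vacuum, probably because the drug stays dissolved while it enters the pores, though that needs checking for simvastatin. Sink conditions hide such differences, while a small volume exposes differences in supersaturation. Convergence suggests both then settle to the same solubility limit.

Hers isn't necessarily better loaded, since external amorphous drug can give a higher burst than drug adsorbed in pores. Alternatively, yours may contain a few crystals, below DSC detection, that seed precipitation and cut the peak short.

First run both side by side in triplicate, equally dried and sieved, with identical filtration and immediate dilution, because early peaks are sensitive to handling. If the gap survives, check for crystals by diffraction and polarized light microscopy and look for a glass transition near 30 °C by modulated DSC, which would suggest external amorphous drug. Spiking hers with 1% crystalline simvastatin, relative to drug, will show whether seeds can reproduce your curve.

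Then make a batch here using her exact concentration, temperature, pressure, evaporation time and drying. If yours has crystals, try hotter evaporation, with vacuum only for final drying, before dropping to 20% loading. Check purity, since simvastatin oxidizes readily. I'd compare areas under the curves and retest after a month's storage before choosing, as the higher peak may be the less durable one.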